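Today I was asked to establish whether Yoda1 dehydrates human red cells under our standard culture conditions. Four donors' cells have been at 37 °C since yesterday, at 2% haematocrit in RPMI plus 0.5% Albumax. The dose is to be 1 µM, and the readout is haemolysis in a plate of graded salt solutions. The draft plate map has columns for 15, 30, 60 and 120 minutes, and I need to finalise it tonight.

All four times are too early. I expect treated and vehicle curves to coincide for about 3 hours in this medium and first separate near 6, possibly because calcium is scarce. I'm changing the map to 0.5, 3, 6 and 24 hours, with each donor's vehicle throughout, which also checks that loosely established onset. Another aliquot gets 1 µM for 30 minutes in saline with 2 mM calcium. If its lysis midpoint drops while the early culture samples stay put, I'll know the drug works and keep sampling.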